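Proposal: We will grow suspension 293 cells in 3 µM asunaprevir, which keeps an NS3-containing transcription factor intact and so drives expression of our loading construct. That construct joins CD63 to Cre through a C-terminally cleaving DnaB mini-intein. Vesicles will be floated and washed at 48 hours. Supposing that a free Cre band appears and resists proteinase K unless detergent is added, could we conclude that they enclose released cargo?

Review: A protease inhibitor present throughout production made me ask whether release is being postponed until after purification, when a reaction that runs in cells may no longer proceed. With CD63–NS3–Cre, that postponement leaves the cargo almost entirely tethered, even after days of warming, so those vesicles should be made without the drug.

That problem requires the drug to block the cut that frees the cargo. Here NS3 sits only in the transcription factor. The linker is an intein, which cleaves by its own chemistry and can do so throughout production. Keep the asunaprevir and harvest as proposed. A band at the free mass would show release, and protection that disappears with detergent would support your conclusion that it lies inside the vesicles.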